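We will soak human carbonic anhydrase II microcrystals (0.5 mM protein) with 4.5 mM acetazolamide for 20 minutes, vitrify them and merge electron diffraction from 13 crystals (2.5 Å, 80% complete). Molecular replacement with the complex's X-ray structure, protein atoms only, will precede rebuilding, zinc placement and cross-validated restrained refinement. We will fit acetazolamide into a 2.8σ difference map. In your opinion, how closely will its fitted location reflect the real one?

Acetazolamide binds this enzyme with nanomolar affinity and is in ninefold excess, and 20 minutes is ample for diffusion into microcrystals, so occupancy should be essentially full. Phasing from the complex's own structure raises the question of model bias, but the search model contains no drug atoms to imprint on the map. At 2.5 Å and 80% completeness, the density may be somewhat elongated, yet the zinc-bound sulfonamide and rigid thiadiazole ring leave little freedom in placement. The fitted location should closely reflect the real one, with the correct site and pose and the core within roughly half an ångström, while the acetamido end will be a little less precise.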